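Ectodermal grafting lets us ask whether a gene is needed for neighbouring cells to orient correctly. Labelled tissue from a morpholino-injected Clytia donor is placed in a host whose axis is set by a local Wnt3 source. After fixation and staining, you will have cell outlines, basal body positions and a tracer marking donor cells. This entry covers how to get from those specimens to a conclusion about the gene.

1. Image actin deeply without compressing the embryo, because flattening conceals protrusions.
2. Grade integration before looking at polarity. Using ungrafted epithelium as a reference, flag bumps, rosettes and smooth borders ringed by stretched cells. This matters most, because such grafts can themselves create an aboral pole and redirect faraway cells.
3. Base conclusions on unflagged grafts and ample matched controls, since the artefact is intermittent. Report flagged grafts by treatment, since knockdown may hinder integration.
4. Note the distance to the Wnt3 source, because a nearby source can mask reversal.
5. Compute atan2(Δy, Δx) from apical centroid to basal body. List offsets below 1 µm as unpolarised, since their angles are unreliable.
6. Compare circular means and spreads per embryo for graft, oral, lateral and aboral regions. Aboral reversal alone is ambiguous, but core polarity knockdowns spare oral and lateral neighbours, while false poles organise polarity radially.
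7. Confirm by injecting morpholino and tracer into one blastomere at about sixteen cells. These patterns come from limited material, and a real effect should appear without surgery.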